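When does no signal mean two signals?

A neuron driven by alternating current may fire at two opposite points in every cycle. The standard locking score treats those timings as opposing vectors, which sum to almost nothing however precisely the cell fires.

A plant given extra copies of its thiamin genes may contain normal total amounts of their transcripts, despite making far more free thiamin. Its native copies are probably repressed, offsetting the added ones in an assay that counts both.

Each measurement reports only a balance.

**Worked case**

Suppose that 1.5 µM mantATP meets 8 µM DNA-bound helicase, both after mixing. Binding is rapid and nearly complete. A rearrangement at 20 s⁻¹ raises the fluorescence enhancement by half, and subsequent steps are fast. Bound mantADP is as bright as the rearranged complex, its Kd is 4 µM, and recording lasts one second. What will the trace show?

This trace is another balance. Rearrangement adds light, as the transgene adds RNA, while product release removes it at the same rate. Two-thirds of the product remains bound, so the slow amplitude is (2/3 × 1.5) − 1 = 0. Expect a binding rise and a plateau, falsely suggesting no rearrangement.

Unlike spike timings, these contributions cannot be separated by replotting. Choose an analog that binds fast, is hydrolyzed, and has a diphosphate Kd far below 8 µM. At 1 µM, retention reaches 89%. A recovered phase should match the cleavage rate, so establish which comes first by checking that it survives with identically labeled ATPγS, under conditions of negligible hydrolysis.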